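An antibody's inhibition curve climbs to 35% and flattens. Under the usual requirement of 50%, that HIV strain is listed as resistant, and the antibody's range is understated. A lower threshold, shown with control antibodies to lie above noise, brings the activity back into view.

Tumor sequencing can lose real cases too. Nuclei carrying much mitochondrial RNA are filtered out as damaged, although cancer cells from dying regions can look just like that. In both fields, a boundary suited to ordinary examples excludes one particular kind of true example.

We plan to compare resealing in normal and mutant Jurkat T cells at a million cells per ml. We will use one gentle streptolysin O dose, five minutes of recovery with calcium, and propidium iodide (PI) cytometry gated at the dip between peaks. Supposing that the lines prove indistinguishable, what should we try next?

Begin with what the scoring rule is unable to count.

| Sought | Rule | Overlooked |
|---|---|---|
| Sensitive viruses | At least half inhibited | Partly inhibited strains |
| Real nuclei | Little mitochondrial RNA | Nuclei from dying regions |
| Unrepaired cells | Brighter than the dip | Cells admitting a little PI |

The mutant could thus be credited with repair that it never completed. The match is incomplete, because moving a threshold may not suffice here: lightly wounded cells may catch up within five minutes.

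Experience with this assay is mixed, and what happens in fibroblasts needs checking in T cells. First overlay the histograms on no-toxin controls. A hidden leak should appear as an intermediate population or a dim peak pushed right. Next, run a dose series, starting with 50–300 ng/ml, and stop repair on ice after one to two minutes, before adding PI. Gate immediately above each line's no-toxin peak throughout. Provided that calcium-free samples show similar wounding, compare the lines at doses where most normal cells still reseal but some are failing.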